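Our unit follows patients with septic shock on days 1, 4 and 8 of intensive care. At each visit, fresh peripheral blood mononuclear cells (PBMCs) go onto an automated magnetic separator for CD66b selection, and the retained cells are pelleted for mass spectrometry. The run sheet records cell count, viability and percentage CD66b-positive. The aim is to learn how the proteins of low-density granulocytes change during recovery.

Stain every product for CD14 alongside CD66b, and count its granulocytic and monocytic cells separately before pelleting it. In sepsis, the beads can retain CD66b-low CD14⁺CD15⁻ monocytic cells together with CD66b-high CD14⁻CD15⁺ granulocytic cells. Both count as positive on the run sheet, so a changing mixture could pass for a changing granulocyte proteome.

1. At each visit, stain aliquots taken before and after separation for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. The pair shows what the instrument enriched.
2. Gate live singlets with scatter limits that include monocytes, because a tight granulocyte gate hides cells that still enter the pellet.
3. Plot CD66b against CD14. Use CD15 only as support, since it can separate these subsets poorly in sepsis.
4. Set positivity with fluorescence-minus-one controls, then divide low from high using the visible populations. The controls define background only.
5. Record both percentages for each patient and day, and check whether protein trends survive adjustment for them. Composition may shift as a patient recovers.
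6. For granulocyte-specific measurements, sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells first and restain the final product. Once cells are lysed together, shared proteins cannot be traced to their source.
7. Label any unrefined product as CD66b⁺ cells enriched from PBMCs, with both percentages, so that later users know what it holds.
8. Reserve the unqualified name myeloid-derived suppressor cell (MDSC) for cells shown to suppress T cells. The granulocytic subset resembles PMN-MDSCs and the monocytic subset, when HLA-DR is low, resembles M-MDSCs, but markers do not prove function. Suppression by a mixture does not reveal which subset acts.

Evidence for this mixture is limited, and its frequency and mechanism are unsettled. Your own stains will show its extent on our separator, and imaging can help exclude monocyte–neutrophil aggregates.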